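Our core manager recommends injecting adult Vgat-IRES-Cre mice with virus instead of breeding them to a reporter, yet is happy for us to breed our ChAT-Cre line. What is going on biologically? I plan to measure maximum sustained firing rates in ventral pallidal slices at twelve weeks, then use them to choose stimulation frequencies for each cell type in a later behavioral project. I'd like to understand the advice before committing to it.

The likeliest reason is that cholinergic neurons pass through a period of Vgat-driven Cre activity during development. Recombination is irreversible, so a cross would retain that history, while virus registers Cre only after injection. The cause is unsettled, with reporter leak and sporadic recombination also possible.

Whatever the cause, the Vgat cross can label most cholinergic neurons, and adult virus labels very few. The observation comes only from ZsGreen crosses in your area and the horizontal diagonal band. Mixing in cholinergic cells would base your stimulation frequency partly on the wrong neurons. ChAT-Cre crosses generally equal virus in specificity, so your manager is right on both counts.

Because labs disagree in what they find, stain twelve-week pallidal sections from your colony for ChAT, which exposes mislabeling under any of these explanations. Expect minimal overlap after Vgat injection. Keep the ChAT cross at around 90% positive or better, and otherwise inject that line too and restain.

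Inject your Vgat mice at eight weeks, patch at twelve, and set the GABAergic stimulation frequency from those recordings.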